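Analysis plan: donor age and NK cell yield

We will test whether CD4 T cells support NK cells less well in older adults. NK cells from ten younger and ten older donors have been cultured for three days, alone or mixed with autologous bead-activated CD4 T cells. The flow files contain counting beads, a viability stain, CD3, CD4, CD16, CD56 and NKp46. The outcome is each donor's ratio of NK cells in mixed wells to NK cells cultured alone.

NK cells can acquire CD3 and dim CD4 staining while in contact with activated T cells. Requiring negativity would therefore lower our ratios and probably omit helped cells. In all wells, we will instead count live CD56+ singlets expressing NKp46 or CD16, retaining dim CD3 and CD4 events and rejecting those as bright as T cells in the same well. Each donor's avoided loss will be reported as 1 − (strict count/inclusive count). Because this dye-free gate is not well validated, we will check it in a repeat culture with prelabelled NK cells.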